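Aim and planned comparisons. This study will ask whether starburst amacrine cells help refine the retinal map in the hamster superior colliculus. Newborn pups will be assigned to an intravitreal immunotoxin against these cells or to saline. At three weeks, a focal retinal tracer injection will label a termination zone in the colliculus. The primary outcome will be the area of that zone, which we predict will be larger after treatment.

Rationale for histology. Confirming starburst loss and ganglion cell survival will not establish a selective lesion. In developing ferret central retina, a starburst immunotoxin with a selectively staining antibody depletes horizontal cells as severely as its target, while most ganglion cells remain. For hamsters, we will assume neither selectivity nor that same damage.

Measurements. Sections from both groups will be stained for ChAT, Brn3a, recoverin, calbindin and calretinin, covering the whole retinal depth. The last two are included to reveal horizontal cells, identified by their position along the outer border of the inner nuclear layer. We will count two 1-mm fields, 500 μm either side of the optic nerve head, in four to six sections per retina, and record retinal thickness. Each class will be expressed as a percentage of its saline value.

Inference. Depletion of several classes will be described as general disruption of retinal circuitry. Because counts cannot identify which loss alters the map, the primary analysis will compare termination zone area by assigned group and report the difference as the effect of immunotoxin treatment.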